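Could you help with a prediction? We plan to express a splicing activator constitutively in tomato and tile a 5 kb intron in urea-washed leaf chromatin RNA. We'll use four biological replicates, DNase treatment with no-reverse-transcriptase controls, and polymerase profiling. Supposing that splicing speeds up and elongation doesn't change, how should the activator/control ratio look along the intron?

Genomic DNA is the usual worry with intron primers, but your digestion and controls cover that.

I'd think instead about whether one reading collects several pools, since a change in one can vanish in the sum. In cells lining blood vessels, the signalling protein Rho can be inhibited at the bottom membrane while whole-cell activity looks normal.

Your primers detect both nascent transcripts and excised introns, or lariats. Nascent RNA alone would give a ratio falling toward the 3' end. But lariats slowly degraded from their 5' ends contribute an opposing gradient, so you might get a low, flat ratio resembling reduced initiation.

Even urea washing may leave lariats behind, although the evidence is indirect and comes from one plant gene. Tile total RNA from the same leaves, and examine the control first, calibrated across amplicons. If it rises toward the 3' end, faster splicing should give a rising total RNA ratio. If it declines, degradation outpaces elongation, and a rising ratio would mean slower splicing. Then fit both ratio profiles with a lariat term and a retained fraction.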